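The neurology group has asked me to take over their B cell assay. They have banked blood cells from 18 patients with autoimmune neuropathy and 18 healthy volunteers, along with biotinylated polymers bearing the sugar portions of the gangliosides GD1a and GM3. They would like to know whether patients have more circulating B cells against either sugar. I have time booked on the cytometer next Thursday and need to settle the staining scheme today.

Normally I would trust any B cell that bound both colours of a probe and stayed out of the dump and streptavidin-only channels. The flaw is that both these sugars end in α2,3-linked sialic acid. A cell gripping that through a Siglec would satisfy every one of those tests without making a relevant antibody.

I will borrow the remedy used for sialylated group B Streptococcus probes, which is 10 µg/mL unlabelled anti-Siglec-9 ahead of the multimers. With no settled timing to follow, I will allow 15–20 minutes on ice and leave it in. GD1a gets two fluorochromes and GM3 another two. To enter my count, a cell must have one complete pair and nothing from the other. Cells binding both sugars get their own column, because they might be real.

That remedy is only lightly supported, and gangliosides may engage other Siglecs. Before using patient vials, I will try several Siglec blockers beside an unblocked aliquot. I want one that lowers binding shared between the sugars and leaves the single-sugar populations intact.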